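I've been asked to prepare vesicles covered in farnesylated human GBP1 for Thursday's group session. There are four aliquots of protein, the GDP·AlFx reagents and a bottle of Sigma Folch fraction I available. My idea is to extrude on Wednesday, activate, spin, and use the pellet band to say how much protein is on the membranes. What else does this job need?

I need to reconsider that bottle. Beside Folch, activated GBP1 mostly makes free polymers, and they would give me a convincing pellet too. It coats brain polar lipid, so I'll start there. Since labs differ on this, I'll examine our own material by negative-stain electron microscopy, with one grid for each lipid and one without liposomes. I want a roughly 30 nm fringe hugging the vesicles, whereas loose 60 nm discs or stacks mean polymers. If our Folch carries that fringe, it can stay. If only brain polar lipid does, Thursday's batch uses that.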